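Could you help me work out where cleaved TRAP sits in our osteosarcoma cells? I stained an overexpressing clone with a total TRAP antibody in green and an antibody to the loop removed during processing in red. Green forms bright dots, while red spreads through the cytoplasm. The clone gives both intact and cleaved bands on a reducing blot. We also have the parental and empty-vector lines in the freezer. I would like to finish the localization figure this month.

Most people would start by labeling the green-only dots as cleaved TRAP. However, such dots can occur without detectable cleavage, possibly because the loop is concealed inside vesicles. Blotting denatures the protein, so it cannot reveal that concealment.

Thaw your other lines and find one with precursor but no cleaved band on a reducing blot. Stain and image it exactly like your clone. If it also has green-only dots, your legend should say "cleaved TRAP, masked precursor, or both." If it has none, cleavage becomes more plausible, and you should verify it by blotting purified vesicles.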